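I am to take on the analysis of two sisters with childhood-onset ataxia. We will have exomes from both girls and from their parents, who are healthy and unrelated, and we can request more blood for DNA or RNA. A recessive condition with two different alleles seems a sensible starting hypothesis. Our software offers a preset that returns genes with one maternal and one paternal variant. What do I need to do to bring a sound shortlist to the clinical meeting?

The preset needs the parents' calls to be complete. Should the father carry an allele that the pipeline leaves out, the gene disappears, although both variants are correctly listed for both girls. That has happened with a splice-region variant in ATG12. I would get no error message, just a shortlist with nothing convincing on it.

If a run of identical bases beside the variant is what trips the caller, good average depth would be little reassurance. I want a first selection that makes no use of the parents.

So I will take the heterozygous variants present in both sisters, keep those with a population frequency under 0.01, and list every gene with at least two. Splice-region changes stay in, as do genes not yet linked to any disease.

Next I will label each variant by parent. A pair with one maternal variant and one apparently from nobody stays on the list. Before dismissing it, I can open both parents' alignments at the site, where the allele might be plainly visible. Promising pairs then need Sanger sequencing in all four people to establish segregation, and any suspected splice effect needs an RNA test.

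I also can't assume that our software has this weakness, or that it is free of it. I will pull an archived family, list the well-supported rare variants that the siblings share and neither parent has called, and examine the parental reads. If a parent clearly carries even one, we should stop excluding variants on parental calls.

A clean result there would not change my plan for these sisters. I will leave the preset off and build the shortlist from what the two of them share.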